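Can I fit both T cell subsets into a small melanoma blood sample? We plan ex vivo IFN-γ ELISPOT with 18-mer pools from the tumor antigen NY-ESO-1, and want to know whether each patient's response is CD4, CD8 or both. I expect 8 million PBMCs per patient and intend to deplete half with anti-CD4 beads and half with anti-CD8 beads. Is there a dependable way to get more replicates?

You may be able to double your wells. Your plan discards half of each subset on the beads. Instead, treat the entire sample with anti-CD8 M-450 Dynabeads. Wash the bound cells twice and plate them, still on the beads, with 3.3 µg/ml of each peptide. Use the unbound cells for CD4 at 0.33 µg/ml. Keep that direction, because CD4 cells selected on beads give markedly fewer spots. Keep both doses too, since CD8 responses to long peptides suffer at the lower one and CD4 counts at the higher.

Is it certain to work? No. Bound CD8 cells perform about as well as CD4-depleted PBMCs for known herpes simplex virus 2 responses, but that is not established for tumor antigens or barely detectable responses.

First compare those two preparations, from equal starting PBMC numbers, in two or three known responders, including a weak one. Use replicates at 3.3 µg/ml and matched DMSO-only wells. Switch if counts agree within replicate scatter with low background, and otherwise stay with your two depletions.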